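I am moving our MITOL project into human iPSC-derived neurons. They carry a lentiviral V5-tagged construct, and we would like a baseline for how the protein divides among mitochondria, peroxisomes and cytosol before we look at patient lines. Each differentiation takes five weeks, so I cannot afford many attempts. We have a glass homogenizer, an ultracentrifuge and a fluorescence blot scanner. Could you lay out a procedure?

Plan around the possibility that MITOL will move after you break the neurons. Although it has four transmembrane segments, a sizeable portion of the tagged protein can turn up as soluble even when microscopy places it on mitochondria. An ordinary preparation could therefore build a false cytosolic pool into your baseline. One explanation is continued extraction by p97/VCP, which a protease inhibitor cocktail leaves active.

1. Prepare detergent-free lysis buffer with the p97 inhibitor NMS-873. Begin at 10 µM, a dose borrowed from work on intact cells. Keep it out of the culture medium, where it would block real relocation.
2. Divide the harvest, and homogenize one half in this buffer and the other in buffer with vehicle. Move quickly, stay on ice and reserve some input.
3. Clear the nuclei at low speed. Centrifuge at 3,000 × g to obtain the mitochondria-rich pellet, P1.
4. Centrifuge the liquid at 100,000 × g to obtain the peroxisome-rich pellet, P2, and the supernatant, S.
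5. Run equal cell equivalents of input, P1, P2 and S. Detect V5, TOM20 for mitochondria, PMP70 for peroxisomes and LDH for cytosol. Some PMP70 will be in P1, but P2 should have almost no TOM20.
6. Verify that P1 + P2 + S accounts for the input. Report S/(P1 + P2 + S) as the released share and, separately, P2/(P1 + P2) as the peroxisome-rich share. Neither pellet is a pure organelle.
7. Image intact neurons from the same differentiation, with an endogenous tag if you can get one.

Less MITOL in S with the inhibitor points to detachment after lysis. If the halves look alike, vary the dose and see whether S increases when homogenate is left standing. Spend material on these controls, because the mechanism is still a hypothesis, the drug's effect has not been separated from that of the spins, and neurons may lose a different amount.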